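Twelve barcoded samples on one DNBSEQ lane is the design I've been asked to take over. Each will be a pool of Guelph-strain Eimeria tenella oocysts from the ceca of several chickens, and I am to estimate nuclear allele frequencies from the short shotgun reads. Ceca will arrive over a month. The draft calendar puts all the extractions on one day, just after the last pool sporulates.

A single extraction day means that my first pool will be about five weeks old and my last only a few days old. The youngest could get around a tenth of the oldest's nuclear depth. Balancing libraries by concentration won't prevent that, since young cecal preparations can be rich in DNA and poor in parasite reads. This sequencer, like any shotgun platform, reads what it is given, so my late pools would have the noisiest frequencies.

I could hope that extra cleaning or beating would even things out, but neither is an established substitute for storage. Loss of foreign DNA and more fragile oocysts are both only candidate reasons for the gain after sporulation.

Each cleaned pool will therefore get its own five weeks in 2% w/v potassium dichromate on a shaker at 21 °C. As each comes due, I'll wash, bead-beat, extract and freeze the DNA. Batches may still differ and most reads may miss the reference, so I'll reserve spare capacity. I'm moving the lane to six weeks after the final delivery.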